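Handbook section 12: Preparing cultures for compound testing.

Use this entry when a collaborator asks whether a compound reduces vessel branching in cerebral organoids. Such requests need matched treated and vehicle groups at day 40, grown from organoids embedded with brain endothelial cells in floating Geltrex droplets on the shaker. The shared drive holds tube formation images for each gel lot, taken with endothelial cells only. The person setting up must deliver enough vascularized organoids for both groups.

1. Embed both groups in 80% Geltrex, using 20 µL of gel and 5 µL containing 50,000 cells. Droplets at 60% break easily, costing you samples before dosing.
2. Do not reject 80% over poor tube images. The gel is a temporary carrier whose breakdown delivers cells to the organoid, where they connect.
3. Check each lot at neighboring concentrations with shaken organoids, because supporting evidence is limited. Score droplet survival and CD31 networks.
4. Dilute only if those networks are inadequate and softer droplets survive, since compound testing needs both.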